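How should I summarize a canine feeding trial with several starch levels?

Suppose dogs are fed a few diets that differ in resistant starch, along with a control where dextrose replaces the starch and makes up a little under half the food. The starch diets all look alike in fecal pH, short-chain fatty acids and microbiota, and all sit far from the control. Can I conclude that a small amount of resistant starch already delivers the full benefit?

That pattern should first make you suspect the control. So much dextrose can give dogs diarrhea, most likely through osmosis. Fecal pH may climb by a unit or more, fatty acids may fall by over half, and many taxa may shift. Every other diet then appears to help by the same amount.

Not every lab finds the same thing, so look at your own animals. Make a table of stool score, fecal dry matter, food intake and weight change for each diet. Good stools score 3.5–4 when 1 means liquid and 5 means hard. Don't take comfort from fecal weights, which miss uncollected liquid, or from high diversity, which can accompany diarrhea.

If the controls were diarrheic, say this probably drove the gap, which can survive dry matter correction. Then rerun the pairwise comparisons using only tolerated foods. Without stool records, state that diarrhea remains a likely explanation.

Similar results among the starch diets are unsurprising between roughly 0.5% and 2% resistant starch. They leave open a benefit at other doses.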